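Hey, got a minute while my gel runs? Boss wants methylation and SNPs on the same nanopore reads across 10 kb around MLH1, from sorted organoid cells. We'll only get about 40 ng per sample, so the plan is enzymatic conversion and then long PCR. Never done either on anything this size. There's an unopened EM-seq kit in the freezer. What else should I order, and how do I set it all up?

I'd plan on three or four overlapping 3 to 4 kb amplicons, and pilot the full 10 kb alongside. That length is a stretch from 40 ng of converted DNA, but heterozygous SNPs in the overlaps can link the pieces. Tell your boss that conversion also disguises C/T variants, so save 5 to 10 ng for an unconverted long PCR to establish the haplotypes.

You'll want to order:

- A gentle, low-input extraction kit, low-bind tubes and wide-bore tips.
- A uracil-tolerant long-range polymerase, such as LongAmp Hot Start Taq.
- 5-methyl-dCTP and separate dNTPs for the 10 kb PCR.
- Formamide, spare SPRI beads and Qubit HS reagents.
- Nanopore native barcoding reagents, the companion enzymes and a flow cell.
- Primers for one converted strand, 26 to 35 bases long and avoiding CpGs and SNPs, plus an unconverted pair.
- Control DNA, ideally RKO (MLH1 promoter methylated) and normal blood DNA (unmethylated).

Rehearse on 30 ng of control DNA, including a 50:50 mix to reveal PCR bias. Skip shearing and adapter ligation, spike in the kit's lambda and pUC19 controls, and follow the manual through oxidation, cleanup, formamide denaturation and deamination. Dilute the iron solution fresh, mix gently and don't overdry the beads. The controls need their own amplicons, and should show over 99% conversion for lambda and about 95% or better CpG protection for pUC19.

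For PCR, start with 5 to 8 ng per reaction, a 56 to 64 °C annealing gradient, extension at 65 °C for a minute per kb, and 30 to 35 cycles. For the 10 kb, use 100 µM each of dCTP and 5-methyl-dCTP, with 200 µM of each other dNTP. Converted DNA this long can fail with ordinary dNTPs, and methyl-C can rescue it, possibly by stabilizing the AT-rich product. It still pairs with G, so the conversion pattern is preserved. The benefit isn't assured for your enzyme and target, and the added methylation may affect nanopore basecalling, so compare yield and read accuracy with ordinary dNTPs on control DNA.

Duplicate reactions where you can to catch allele dropout. Barcode, pool equimolar and aim for about 1,000 reads per amplicon. Call methylation from C versus T with conversion-aware alignment, since PCR erases the native signal.

If single 10 kb reads are essential and the pilot fails, expand the organoids to get a few micrograms and use Cas9 enrichment or adaptive sampling on native DNA, which reads both SNPs and methylation directly.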